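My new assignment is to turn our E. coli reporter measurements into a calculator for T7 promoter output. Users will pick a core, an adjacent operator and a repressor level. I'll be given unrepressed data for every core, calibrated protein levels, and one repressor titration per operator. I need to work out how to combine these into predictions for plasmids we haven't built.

I can't let every curve end at background, as competitive binding would. T7 promoters leak even under saturating repressor, so I'd be promising too much repression.

The leak grows with drive, meaning polymerase level divided by the core's activation constant. I'll add δ × drive outside the binding fraction and fit δ for each repressor and operator arrangement, which lets the parameters carry between cores.

I'll request no-polymerase controls to establish background, plus one very different core fully repressed. If its floor matches my prediction, the calculator reuses δ. Otherwise, I'll enter measured values for each condition.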